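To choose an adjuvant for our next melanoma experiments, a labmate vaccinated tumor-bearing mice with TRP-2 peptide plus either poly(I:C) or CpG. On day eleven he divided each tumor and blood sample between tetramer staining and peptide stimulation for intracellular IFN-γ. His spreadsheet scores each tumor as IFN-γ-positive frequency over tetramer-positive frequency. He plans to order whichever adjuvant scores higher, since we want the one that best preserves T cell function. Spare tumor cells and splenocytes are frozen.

The order should wait, because this score could reward the worse adjuvant. TRP-2 is a self antigen, and recently primed cells in tumors can fail to bind tetramer while still making some IFN-γ under strong stimulation. An adjuvant that leaves more cells in that state shrinks the denominator and earns a higher score.

He should replot both background-subtracted frequencies for each mouse and calculate tetramer percentage ÷ IFN-γ percentage. Values under one in tumors, with blood close to one, point to missed cells. The evidence for this effect is narrow and supplies no correction factor, so each group needs its own check.

The choice itself should rest on response quality. He can stimulate the frozen cells with tenfold peptide dilutions, confirm a plateau, and divide each response by that sample's top-dose value. Among IFN-γ producers, he should also compare IFN-γ brightness, TNF-α coproduction, and CD107a exposure. The adjuvant that better preserves function is the one whose tumor T cells respond better at intermediate doses and do more per cell, with spleen as the reference.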